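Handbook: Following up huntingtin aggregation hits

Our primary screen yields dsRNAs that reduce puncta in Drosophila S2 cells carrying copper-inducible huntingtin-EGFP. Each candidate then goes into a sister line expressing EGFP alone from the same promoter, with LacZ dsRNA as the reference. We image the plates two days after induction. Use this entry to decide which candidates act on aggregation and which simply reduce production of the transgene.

1. Test LacZ before dividing anything by it. Include untreated or mock-treated wells and an unrelated control dsRNA on every plate, induced identically. A foreign dsRNA can lower expression, so candidates that equal it may be lowering expression too. For completed screens, find wells without dsRNA or run a comparison plate.

2. Search both strands of each control for 19-nucleotide matches to fly transcripts, and prefer controls with none. Even one match may silence a host gene, and an error in the reference reaches every comparison.

3. Calculate c, the control signal divided by the untreated signal, with a confidence interval from independent experiments. Use per-cell intensity alongside percent positive, because a dimmed cell can still count as positive.

4. Choose the baseline. If both controls agree with untreated cells well within tolerance, correct nothing. If one alone is low, replace it. If both are equally low, keep dose-matched controls, because dsRNA treatment itself is the likely cause.

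5. Where the reference was biased, provisionally multiply each candidate's ratio by c. An allowed drop t really admits losses up to 1 − c(1 − t), so a hypothetical c of 0.8 stretches 15% to 32%.

6. Retest the retained candidates against a validated control in both lines, since an off-target can alter puncta as well as brightness.

7. Confirm with non-overlapping dsRNAs, because candidates have off-targets too. Rank them by remaining expression change, within 10%, 20% or 30%.

8. Titrate copper to learn how much expression loss alone reduces puncta, and set the tolerance below that. Check that calls hold against either clean control.

This bias has been reported only qualitatively, in one fly cell screen, so let step 1 decide whether we have it. Until then, record candidates as "indistinguishable from LacZ dsRNA, neutrality untested."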